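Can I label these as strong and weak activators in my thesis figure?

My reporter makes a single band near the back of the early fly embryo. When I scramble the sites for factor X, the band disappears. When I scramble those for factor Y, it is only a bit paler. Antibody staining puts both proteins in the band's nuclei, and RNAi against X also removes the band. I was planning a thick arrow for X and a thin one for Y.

Hold off on both arrows until you have scrambled the X and Y sites together. Y could be a repressor that X normally blocks. That would explain the missing band, the RNAi result and why removing Y sites alone does so little.

Compare all four reporters in one staining batch, normalized to a co-stained reference. If the double is clearly brighter than the X-site mutant, the Y sites repress and the X sites counter them. If it remains blank, X may well activate, though it could still oppose some other repressor.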